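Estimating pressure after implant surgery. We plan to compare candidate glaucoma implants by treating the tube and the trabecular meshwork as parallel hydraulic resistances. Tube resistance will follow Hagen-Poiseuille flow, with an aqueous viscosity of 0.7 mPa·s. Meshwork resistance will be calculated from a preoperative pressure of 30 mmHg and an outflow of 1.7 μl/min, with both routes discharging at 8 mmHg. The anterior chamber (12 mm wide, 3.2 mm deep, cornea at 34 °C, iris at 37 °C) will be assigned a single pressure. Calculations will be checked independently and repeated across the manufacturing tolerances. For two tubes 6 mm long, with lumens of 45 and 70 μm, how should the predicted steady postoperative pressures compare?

If your predictions proved wrong despite correct arithmetic and tolerance checks, the cause would be an assumption shared by every calculation. One candidate is the single chamber pressure, since your 3 °C difference does drive convection. However, it changes density by only about 0.1%, which over 12 mm produces roughly 0.001 mmHg. Viscous losses across such a wide chamber are similarly tiny. Both would need to be around a thousand times larger to matter.

The other candidate is the fixed outlet pressure. A scarred bleb could add several mmHg in a patient, but that limits clinical extrapolation without upsetting your comparison at a stated 8 mmHg.

Your meshwork resistance is (30 − 8)/1.7, or 12.9 mmHg per μl/min. Hagen-Poiseuille flow gives about 5.2 for the 45 μm tube and 0.89 for the 70 μm tube, making the parallel resistances 3.7 and 0.83. Multiplying by 1.7 μl/min and adding 8 mmHg, you should predict about 14.3 mmHg with the 45 μm lumen and 9.4 mmHg with the 70 μm lumen, so the wider tube gives a pressure about 5 mmHg lower.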